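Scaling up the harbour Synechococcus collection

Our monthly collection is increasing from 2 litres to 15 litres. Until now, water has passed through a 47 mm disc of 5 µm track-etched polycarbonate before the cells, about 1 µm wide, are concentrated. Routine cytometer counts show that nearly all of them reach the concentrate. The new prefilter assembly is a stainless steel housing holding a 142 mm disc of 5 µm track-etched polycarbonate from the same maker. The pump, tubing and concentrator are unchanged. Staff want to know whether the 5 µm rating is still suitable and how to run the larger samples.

A hasty decision to use a much coarser rating would let extra plankton into the sample while rescuing hardly any cells. Keep the 5 µm rating.

Going coarser matters when a membrane is replaced by a fibrous cartridge. Fibres catch cells far smaller than the stated rating, so even a pleated 20 µm cartridge can remove a third or more of 1 µm cells. In that case, one starts near 35 µm and chooses by measured recovery. Our new housing, however, holds the same track-etched material as the old one. Cells still pass through discrete holes in a thin sheet, with no fibre bed to trap them. This is an ordinary increase in filter area.

1. Check the loading. Area grows with diameter squared, so the new disc offers (142/47)², or about nine times, the area for 7.5 times the water. Each square centimetre will receive slightly less material than before.
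2. Seat a wetted disc flat and vent the housing. Creases can let water bypass the membrane, and trapped air reduces the working area.
3. Mix the sample, record its volume and save an aliquot. This supplies the input count for the routine log.
4. Pump within the usual pressure limit, and change the disc if flow drops sharply. A clogged membrane can hold back small cells, and forcing water through it may rupture larger ones.
5. Concentrate the filtrate as usual, then measure and count the concentrate. Keeping the handling the same keeps the monthly samples comparable.
6. Log recovery as (concentrate cells per mL × concentrate volume) / (input cells per mL × input volume), with both volumes in mL. A value outside the normal range is a reason to look for leaks, clogging or incomplete draining.

No comparison of alternative ratings is needed before the next collection.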